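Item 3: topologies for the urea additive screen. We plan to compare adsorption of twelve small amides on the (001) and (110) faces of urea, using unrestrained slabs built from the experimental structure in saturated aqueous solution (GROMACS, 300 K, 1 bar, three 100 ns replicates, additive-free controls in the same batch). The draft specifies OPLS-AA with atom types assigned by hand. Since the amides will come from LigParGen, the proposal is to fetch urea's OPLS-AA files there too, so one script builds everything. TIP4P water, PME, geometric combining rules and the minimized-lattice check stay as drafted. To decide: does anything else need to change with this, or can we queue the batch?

The two routes to urea both carry the OPLS-AA name, but they do not give you the same molecule. Assigning types by hand lets you use the tabulated parameters specific to urea. LigParGen assigns general types and calculates charges from a semiempirical CM1A scheme. The files will run happily, but the charges will differ, and the torsions governing the NH₂ groups may too.

For the additives, that is a reasonable approximation and treats all twelve consistently. Urea has a much harder job, because it forms both the crystal and the saturated solution. Its charges set the balance between lattice hydrogen bonding and hydration, and an error of just 2 kJ/mol in that balance changes solubility roughly twofold. Your nominally saturated solution could then be far from saturation for the model. With unrestrained slabs, the risk is that the faces dissolve, grow or disorder over 100 ns, perhaps at different rates, leaving no well-defined (001) or (110) surface on which to compare adsorption.

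The minimized-lattice check would not rule this out. It shows that the structure lies near a local energy minimum, which can be true of a crystal that falls apart in water at 300 K. The additive-free controls would reveal the problem, but they run alongside 72 additive trajectories, so you would already have committed 7.2 microseconds. TIP4P, PME and geometric combining rules are all consistent with OPLS-AA and need no change.

I can't say that LigParGen urea would certainly fail, but all it saves is preparing one eight-atom topology, which your script can simply include as a fixed file.

Keep the hand-assigned, urea-specific parameters for both slab and dissolved urea, and use LigParGen only for the amides. Move one of the planned additive-free controls for each face to the front of the queue. If both stay ordered and their crystalline thickness levels off, release the rest. If either steadily erodes or grows, adjust the solution concentration first, and if the interior loses order, replace the urea model before screening.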